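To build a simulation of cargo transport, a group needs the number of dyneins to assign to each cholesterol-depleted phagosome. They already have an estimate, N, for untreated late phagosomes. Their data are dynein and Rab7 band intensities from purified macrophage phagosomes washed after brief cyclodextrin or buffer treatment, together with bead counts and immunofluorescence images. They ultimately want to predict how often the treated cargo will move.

Band intensity is proportional to beads loaded times protein per phagosome. Writing D, R and B for treated-to-control ratios of dynein signal, Rab7 signal and beads loaded, the required motor number is N × D/B. Using N × D/R assumes that Rab7 stays. Yet extraction can halve Rab7 and flotillin while sparing dynein, making R = B/2 and feeding the simulation 2N. Evidence from different labs conflicts, so calculate D/B first. If it is near 1, keep N and reduce clustering as the images indicate, because movement can fail at constant motor number.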